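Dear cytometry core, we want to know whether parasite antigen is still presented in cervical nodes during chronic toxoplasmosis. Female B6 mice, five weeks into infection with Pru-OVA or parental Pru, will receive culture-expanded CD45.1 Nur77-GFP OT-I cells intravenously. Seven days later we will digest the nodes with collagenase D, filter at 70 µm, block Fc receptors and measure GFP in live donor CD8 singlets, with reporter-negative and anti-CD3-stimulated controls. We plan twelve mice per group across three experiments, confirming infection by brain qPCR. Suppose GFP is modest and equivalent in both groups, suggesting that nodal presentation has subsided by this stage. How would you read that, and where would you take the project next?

I start with what makes these cells green. Nur77-GFP reports recent T cell receptor signalling and fades over a few days, so it describes the recent history of whichever donor cells are in the node at harvest. Inflammatory cytokines induce it poorly, and parental Pru covers that background anyway. Collagenase should not remove an intracellular fluorophore, and the reporter-negative cells deal with autofluorescence. Residual GFP from culture could contribute to the modest signal, but should have largely decayed in a week.

I am more concerned about which cells get measured. Expanded OT-I cells, particularly those grown in IL-2, tend to lose CD62L and CCR7, so they enter nodes poorly and favour inflamed tissues. Over seven days, those that do meet antigen may die, become less responsive or leave for the infected brain. The cells remaining could be mostly those that have not recently seen OVA. They would look much the same whether presentation had stopped or was continuing at a low level.

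The controls do not separate these possibilities. Anti-CD3 shows that the reporter can respond to a strong stimulus, but not that transferred cells reach and detect sparse antigen in a node. Brain qPCR confirms infection without establishing OVA expression. Falling antigen supply after encystment is plausible, so your interpretation could be right, but this experiment could give the same result if it were wrong.

I would therefore read equivalent GFP as inconclusive, and I am fairly confident that redirecting the project on it risks abandoning real presentation. I would repeat the comparison with two changes. First, transfer naive, division-dye-labelled reporter OT-I cells, reading GFP at roughly one day and division at roughly three. Second, include chronically infected parental-Pru mice given a small dose of OVA draining to these nodes. If those mice respond while Pru-OVA mice stay at background, subsided OVA presentation becomes a credible reading.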